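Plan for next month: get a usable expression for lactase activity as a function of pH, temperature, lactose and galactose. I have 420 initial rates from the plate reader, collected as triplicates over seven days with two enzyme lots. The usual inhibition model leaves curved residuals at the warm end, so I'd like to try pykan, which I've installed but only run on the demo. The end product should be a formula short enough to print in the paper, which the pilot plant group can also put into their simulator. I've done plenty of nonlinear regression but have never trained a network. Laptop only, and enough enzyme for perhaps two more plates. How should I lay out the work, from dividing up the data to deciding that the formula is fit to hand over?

I'd use pykan to find what your inhibition model is missing, then fit the final formula by ordinary nonlinear regression.

- In week one, check the warm progress curves, since inactivation during the read or buffer pH drift could explain the residuals. Reserve one or two days for testing, covering both lots if possible. Cross-validate by day on the rest, keeping triplicates together, and normalise each lot to a reference activity.
- In week two, build a benchmark with temperature-dependent Km and Ki and a high-temperature inactivation term. Then train a KAN on log(observed/predicted) from your usual model, with inputs scaled from -1 to 1. Start with width [4,2,1], grid 3, k=3, lamb=0.001 and 50 to 100 LBFGS steps. Run five seeds, which a laptop handles easily.
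- In week three, prune, replace recurring shapes with simple functions, and refit all coefficients. Score the formula itself, because conversion can lose accuracy. If pykan picks the functions, even the same seed can give different formulas, so repeat the conversion about six times for each of three seeds. Save each formula and check it against its network's predictions on the validation days. If the benchmark does as well, choose it, as it should extrapolate better.
- In week four, freeze the formula and test it on the reserved days and one plate of new pilot plant conditions. Keep the last plate for repairs.

Agree on acceptance limits beforehand, perhaps 10 to 15% error with no warm-end trend. Rates should vanish without lactose and fall with galactose. Hand over units, valid ranges, parameter uncertainties and worked examples, noting that long runs need a separate enzyme decay term.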